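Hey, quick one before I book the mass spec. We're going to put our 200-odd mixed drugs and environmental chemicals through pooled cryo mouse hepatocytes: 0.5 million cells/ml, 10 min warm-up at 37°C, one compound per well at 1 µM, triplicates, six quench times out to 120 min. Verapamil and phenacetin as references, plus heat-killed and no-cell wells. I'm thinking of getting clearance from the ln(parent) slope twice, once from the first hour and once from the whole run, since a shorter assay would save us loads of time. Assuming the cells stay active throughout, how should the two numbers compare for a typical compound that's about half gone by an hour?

The mass spectrometer measures parent remaining in the quenched sample, so the slope reflects every route of disappearance. A compound half gone at an hour has a rate constant of about 0.012 per minute and, under first-order loss, will have about a quarter left at two hours. Both levels should be easy to quantify from 1 µM.

Adsorption, evaporation or chemical breakdown could imitate metabolism, and rapid early binding would steepen the shorter fit more. Without any metabolism, however, those losses would also appear in the heat-killed or no-cell wells. They may affect a few hydrophobic or volatile chemicals, but should not dominate a typical compound. Partitioning into cells is not counted as loss if the whole suspension is extracted.

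Saturation could make the slope steepen as parent falls, while product inhibition or enzyme inactivation could flatten it. At 1 µM, most compounds are below their Km, and with activity maintained there is little reason to expect appreciable curvature over just two half-lives. Exceptions would show in the individual plots.

The two estimates should therefore agree within experimental scatter, at about 23 µL/min per million cells, with no systematic offset. The first-hour value will be somewhat less precise because it uses fewer points and a smaller decline. A 60-minute assay is reasonable for compounds like this, provided four or more sampling times fall within it. The full 120 minutes remains useful for slowly cleared compounds, whose first-hour loss is close to analytical noise.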